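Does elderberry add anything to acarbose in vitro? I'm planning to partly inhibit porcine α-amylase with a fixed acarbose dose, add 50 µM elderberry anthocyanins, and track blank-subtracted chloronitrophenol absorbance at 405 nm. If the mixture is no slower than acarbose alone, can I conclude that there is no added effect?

Not yet. Black carrot extract looks inactive in that assay but inhibits by calorimetry at a higher dose. My own view is that the optics mislead, and elderberry might be susceptible too. Labs disagree, so check whether your extract shifts a chloronitrophenol standard curve.

Either way, use single-injection calorimetry, adding enzyme to substrate alone, with acarbose, with elderberry, and with both. Use 100 µM anthocyanin and include a matched cyanidin-3-glucoside run. Report an added effect at that dose if the mixture gives less initial power and a longer reaction than acarbose alone.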